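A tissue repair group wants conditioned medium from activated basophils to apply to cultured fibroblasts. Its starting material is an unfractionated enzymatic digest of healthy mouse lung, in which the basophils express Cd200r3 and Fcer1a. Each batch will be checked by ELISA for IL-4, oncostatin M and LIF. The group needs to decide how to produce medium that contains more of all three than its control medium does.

Every batch contains spontaneous secretion from the mixed cells, B(t), plus whatever induced cytokine remains at harvest, I(t). Isotype-treated medium estimates B(t), so its fold enrichment is:

Stimulated / control = 1 + I(t) / B(t).

First, I must exceed zero. Receptor transcripts do not guarantee this. At 1 µg/mL, anti-CD200R3 (Ba13) can yield lung-conditioned medium indistinguishable from control, while anti-FcεRIα (MAR-1) raises all three factors with no priming.

Second, B should be small while every I is still positive. Background grows with incubation, and induced LIF is gone by 24 hours, although IL-4 and oncostatin M persist. Both conditions favor a short culture.

Therefore, incubate one million cells in 200 µL of serum-containing DMEM with 1 µg/mL MAR-1 for 3 hours, then spin out the cells. Prepare isotype and unstimulated batches in parallel, plus cell-free medium with antibody to control for carryover.

This behavior is not seen consistently across laboratories, so assay a small batch made with each antibody before scaling up. Call the product lung-cell-conditioned medium until depletion or purification establishes the basophils' contribution.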